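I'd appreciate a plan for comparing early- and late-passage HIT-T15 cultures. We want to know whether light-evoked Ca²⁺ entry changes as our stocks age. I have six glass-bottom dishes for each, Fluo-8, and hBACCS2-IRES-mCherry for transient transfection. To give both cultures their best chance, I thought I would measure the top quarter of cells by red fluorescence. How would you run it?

Change the construct before you use those dishes. With hBACCS2 alone, brighter HIT-T15 cells give smaller Ca²⁺ responses, so your top quarter would favor poor responders. At high expression they have too little usable Orai for the actuator to open. A difference in expression between your stocks could then pass for an effect of age.

1. Transfect both cultures with hBACCS2-IRES-ORAI1-IRES-mCherry. Carrying the matching human channel on the same message gives many responders at low and high expression.
2. After 24–36 h, load 2.5 μM Fluo-8/AM, protected from light.
3. Stimulate and record at 488 nm, one frame every 5 s, at room temperature in Ringer's solution with 2 mM CaCl₂.
4. Read each cell's ΔF/F at 100 s.
5. Retain cells that do nothing. Remove those with elevated resting Ca²⁺ or responses outside the dye's range, and give the counts for each culture.

Replace the top-quarter rule with an mCherry window in which the measured responses are good, and apply that one window to all twelve dishes.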